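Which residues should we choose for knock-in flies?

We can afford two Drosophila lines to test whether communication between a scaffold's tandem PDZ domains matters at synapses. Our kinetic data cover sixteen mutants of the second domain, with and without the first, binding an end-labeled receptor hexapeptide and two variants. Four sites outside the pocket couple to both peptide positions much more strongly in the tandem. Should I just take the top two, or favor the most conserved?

Ranking now could spend both lines on sites that stand out only with your labeled hexapeptide. The ligand helps determine the couplings, and a longer one can remove the tandem's apparent extra connections while binding just as tightly. Seeing them at two positions offers no guarantee.

Order roughly fifteen residues of the real receptor tail, with matching variants. Retest wild type, the four candidates, and a couple of quiet sites in both constructs, using koff/kon from matching conformations. For each cycle, multiply the two single-mutant Kd values, divide by the product of the wild-type and double-mutant values, and take RT times the natural logarithm. Negative results indicate more than additive weakening.

Now tabulate tandem minus single domain for each length. Shortlist sites whose difference replicates with both and clears the propagated error, which means at least 0.2–0.3 kcal/mol with careful measurements. Use conservation to break ties. If none qualifies, these data don't justify either line as a test of interdomain communication.

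There is little evidence for predicting which will survive, and the longer tail isn't automatically the physiological answer. Still, checking could save months of crosses.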